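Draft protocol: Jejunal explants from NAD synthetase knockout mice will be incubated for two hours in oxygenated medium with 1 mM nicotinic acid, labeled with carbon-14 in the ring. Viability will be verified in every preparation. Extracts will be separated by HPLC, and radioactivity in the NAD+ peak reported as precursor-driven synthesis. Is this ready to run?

Comments: Explants deteriorate quickly, but your viability check addresses that.

However, synthesis registers only if it also transfers certain atoms, and a measure tied to an accompaniment misses whatever happens without it. Grading vaccine injury in trout by adhesions similarly misses fish that only accumulate fluid. Your detector would ignore nonradioactive new NAD+, so responsive tissue could appear inert.

In living knockouts, nicotinic acid raises intestinal NAD+ without donating its ring, probably because BST1 exchanges the base of nicotinic acid riboside for endogenous nicotinamide. Explants may do likewise, so amend the plan first.

1. Add vehicle explants from each mouse.
2. Quantify total NAD+ per tissue mass, and judge the response by its rise over vehicle.
3. Convert counts to moles, and subtract from the total to obtain unlabeled NAD+.
4. If the gain is unlabeled, look for increased radioactive nicotinic acid riboside and nonradioactive nicotinamide riboside before assigning it to exchange.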